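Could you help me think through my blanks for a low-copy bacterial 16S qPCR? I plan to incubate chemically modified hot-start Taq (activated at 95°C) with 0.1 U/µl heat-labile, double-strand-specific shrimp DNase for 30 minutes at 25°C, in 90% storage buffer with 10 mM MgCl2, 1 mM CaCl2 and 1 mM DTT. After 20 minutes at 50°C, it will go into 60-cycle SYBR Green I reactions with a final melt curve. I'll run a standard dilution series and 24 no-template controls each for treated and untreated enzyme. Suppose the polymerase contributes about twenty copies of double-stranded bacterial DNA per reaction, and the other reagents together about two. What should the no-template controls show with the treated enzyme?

Shrimp DNase treatment is normally applied to dilute, aqueous PCR mixes. It relies on the contaminant being double-stranded, on divalent cations being available, and on the other components surviving the inactivation step. A concentrated polymerase stock needs checking against those conditions.

The contaminant is double-stranded, and 10 mM magnesium far exceeds the trace EDTA in a typical storage buffer. Glycerol and salt may slow digestion, but 0.1 U/µl for 30 minutes is a generous treatment, so most of the twenty copies should be removed. Glycerol could also stabilise the DNase during heating, but DTT promotes its irreversible inactivation, and any survivor faces the 95°C step before amplicons exist. Substantial carryover is unlikely and would show as delayed standards.

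The 50°C incubation might also switch on the polymerase early, encouraging primer-dimers. However, the chemical blocking groups need minutes near 95°C to come off, helped by the fall in Tris pH at that temperature. Release at 50°C in mildly alkaline storage buffer should be slight, so the hot start should remain effective. Any late dimers over 60 cycles can be recognised by their melt curves.

The treatment should therefore work, reducing the background from about 22 copies per reaction to about two, but the untreated reagents will keep most blanks positive. With a Poisson mean of two, about 86% of wells receive at least one copy, so roughly 21 of the 24 treated controls should amplify, or somewhat fewer if single copies are detected inefficiently, compared with all 24 untreated controls. The positives should appear about three to three and a half cycles later, with more scatter and with melt peaks characteristic of 16S product. That pattern indicates successful cleaning of the polymerase, and obtaining mostly negative blanks would require decontaminating the other reagents too.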